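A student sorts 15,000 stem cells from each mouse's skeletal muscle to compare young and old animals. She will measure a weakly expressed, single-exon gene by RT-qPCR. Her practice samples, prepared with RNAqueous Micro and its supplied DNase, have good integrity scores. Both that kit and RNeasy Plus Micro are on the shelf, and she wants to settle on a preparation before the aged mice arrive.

Genomic DNA left in an RNA sample can amplify just like cDNA, inflating apparent expression.

Question 1. Which kit should she start with?

She should choose RNeasy Plus Micro. At low input, its gDNA Eliminator column alone removes nearly all DNA. RNAqueous's bundled DNase can leave more, and some may outlast a second digest. This ranking rests on limited zebrafish evidence, so she must check it in her own cells.

Question 2. How should she check?

She should prepare about five extractions with the removal step and five without, then treat half of each eluate with heat-labile double-strand-specific DNase. Next she runs 2 ng without reverse transcription against a genomic reference amplicon and a multicopy mouse repeat, such as B1, including no-template controls. For each assay, the fraction remaining is approximately 2^(Cq untreated − Cq treated).

Question 3. Does a blank reference assay prove that the DNA is gone?

No, because the abundant repeat detects residue that a single gene misses. A weak repeat signal alone indicates traces, making further digestion optional. If both amplify, she should add the digest and retest.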